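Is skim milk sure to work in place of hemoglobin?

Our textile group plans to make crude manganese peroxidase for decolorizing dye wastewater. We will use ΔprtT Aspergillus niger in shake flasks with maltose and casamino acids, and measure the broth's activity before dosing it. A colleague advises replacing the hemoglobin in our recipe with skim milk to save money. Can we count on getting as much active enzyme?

Best answer: Yes, in the ΔprtT strain where this is established, with your enzyme and medium. There, 7.5 g/L skim milk or 5 g/L soy protein equals or outdoes 2.5 g/L hemoglobin, although neither supplies heme. Leave out the supplement altogether and activity is many times lower. Keep hemoglobin and you get the boost, but you are paying for heme that strain can do without. Albumin is a poor substitute, giving roughly half the activity.

Labs do not all get the same result, however, so confirm it in your strain. Autoclave a 50 g/L milk stock at 121 °C for 15 minutes and dilute it to 7.5 g/L. Grow triplicates with no addition, milk, 2.5 g/L hemoglobin filtered at 0.2 μm, 500 mg/L fresh unautoclaved hemin, and milk plus hemin. Measure on days two and four, subtracting the untransformed host's reading in each medium, because heme supplements can imitate the enzyme.

Switch to milk if it holds level with hemoglobin or better, and add hemin only if it earns a further gain. Otherwise, use the strongest supplement.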